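Dear colleague,

An embryologist would naturally assume that identically soaked beads remain equal sources of growth factor. Yet in tissue stripped of heparan sulphate, beads lose their Fgf8, possibly through faster release or breakdown. A gradient that is strong at one hour has almost gone by four.

Likewise, a pharmacologist who waits for dosed mice to sicken may find normal blood markers of heart injury. These can peak while the animals look well, then fall, probably because leakage subsides and the blood clears. In both cases, the evidence expires before anyone looks.

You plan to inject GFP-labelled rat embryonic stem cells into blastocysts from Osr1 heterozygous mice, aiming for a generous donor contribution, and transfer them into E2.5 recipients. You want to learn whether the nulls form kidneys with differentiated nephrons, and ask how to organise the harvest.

Your evidence must also outlast a wait, but here it is the embryo that disappears. Rescue takes roughly 30–40% rat cells in the tail, and such embryos reportedly die by about E14.5, probably from heart defects. Older litters would suggest that your cells had failed.

Harvest at E13.5, eleven days after transfer. Genotype each embryo, measure tail chimerism by flow cytometry, and plot kidney number against it. For nephrons, grow some kidneys on filters in DMEM with 10% serum for five to seven days, then stain for WT1, PAX2 and LTL.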